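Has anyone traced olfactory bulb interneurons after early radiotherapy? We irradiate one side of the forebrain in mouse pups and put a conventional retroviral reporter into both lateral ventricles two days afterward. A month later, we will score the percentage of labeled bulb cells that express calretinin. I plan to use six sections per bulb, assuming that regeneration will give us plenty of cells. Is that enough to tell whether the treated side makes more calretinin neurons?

Six may be too few on the treated side, and percentages alone cannot answer your question. Yield depends on the accessible cells dividing when you inject. Those are mainly progenitors, which radiation readily kills. Surviving stem cells may rebuild the pool later, but by then the inoculum is no longer infectious.

I am extrapolating from limited evidence in neonatal rat hypoxia-ischemia, so check this at your dose. Collect a few brains 48 hours after injection and count labeled cells in both subventricular zones and migratory streams. Divide treated by untreated to get R, and provisionally allow 6/R sections on the treated side if six suffice opposite. Use unirradiated littermates to check the shielded side.

At one month, recalculate R in the bulbs, correcting for the fraction sampled. The ratio of labeled calretinin neurons is R × (treated percentage / untreated percentage). If the share doubled while R was one quarter, you would have half as many. Even a convincing shift in share could reflect which progenitors survived, so it would not establish a change of fate.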